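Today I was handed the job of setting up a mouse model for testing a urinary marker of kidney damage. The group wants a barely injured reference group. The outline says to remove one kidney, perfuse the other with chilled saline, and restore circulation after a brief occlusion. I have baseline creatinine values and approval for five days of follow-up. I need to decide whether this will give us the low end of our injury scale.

I cannot assume that chilled means barely injured. In male rats, cold saline can turn a mild 30-minute warm occlusion into a more severe, lingering injury. Moving from 4 to 15 °C makes little difference with saline, whereas preservation solution is gentler, particularly at 4 °C. I will therefore make 4 °C HTK preservation solution my default flush. Other labs report mixed results, and mice may differ, so I will first compare it with saline, unflushed clamping and shams. I will match occlusion times and use creatinine and necrosis through day 5 to choose the reference.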